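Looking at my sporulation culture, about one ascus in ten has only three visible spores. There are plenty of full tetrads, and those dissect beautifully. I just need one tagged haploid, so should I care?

No, carry on. One three-spored ascus in ten is normal. Sometimes the fourth spore is hidden behind the others, and sometimes a nucleus just doesn't get packaged, especially as the acetate runs low. With plenty of full tetrads that dissect well, there's nothing to fix.

Stick to the four-spored asci and dissect about ten. If the diploid is heterozygous for a single tag, each tetrad should give two tagged spores, so you'll have around twenty candidates, roughly half of each mating type. Do twenty tetrads if you also need a particular combination of other markers.

After two or three days at 30°C, replica plate onto the selection for your tag and onto mating testers. Choose a normal-sized colony from a tetrad where all four spores grew and the marker segregated 2:2. Compare it with its untagged sisters while you're there, since consistently smaller tagged colonies would suggest that the tag is interfering with the protein.

Streak your pick for single colonies, and confirm the tag by junction PCR and by fluorescence or a western blot. It's worth freezing two independent isolates, ideally one of each mating type, which gives you a backup and saves another dissection when you next need to cross the tag into something.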